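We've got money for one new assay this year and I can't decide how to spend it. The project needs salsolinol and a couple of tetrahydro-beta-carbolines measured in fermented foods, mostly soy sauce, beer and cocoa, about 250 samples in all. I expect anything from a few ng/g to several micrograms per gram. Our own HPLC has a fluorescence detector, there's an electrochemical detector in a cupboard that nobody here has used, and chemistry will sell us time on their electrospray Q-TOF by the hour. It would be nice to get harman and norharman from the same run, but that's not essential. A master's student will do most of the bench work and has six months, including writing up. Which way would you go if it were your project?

I'd use your HPLC with fluorescence detection and reserve a few Q-TOF days to confirm about 20 representative extracts. All these compounds fluoresce, and the student can troubleshoot without paying hourly.

Extract in 0.1 M perchloric acid, clean up on strong cation exchange cartridges, and run a formate and acetonitrile gradient on a pentafluorophenyl column, starting almost fully aqueous to retain salsolinol. Start with excitation and emission near 280/320 nm for salsolinol and 270/345 nm for the tetrahydro-beta-carbolines, switching to 300/435 nm for harman and norharman.

The main trap is making your analytes during preparation, because these foods contain both the precursor amines and aldehydes. Work cold, add semicarbazide and ascorbic acid, and check that spiking with dopamine, tryptamine and tryptophan doesn't raise the results.

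Allow two months for development and validation, two for samples and two for repeats and writing. Test salsolinol in all three foods in the first month, since low levels in an early, crowded part of the chromatogram are the likeliest failure.

If it fails, move salsolinol to the Q-TOF with a deuterated internal standard. The electrochemical detector is very sensitive to catechols, but I'd only revive it if someone experienced can teach the student.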